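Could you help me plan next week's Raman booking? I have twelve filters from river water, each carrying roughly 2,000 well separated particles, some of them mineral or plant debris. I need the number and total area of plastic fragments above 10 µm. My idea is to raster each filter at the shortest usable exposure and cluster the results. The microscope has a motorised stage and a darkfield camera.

Let the camera count and size, and spend your laser time on identification. A hurried raster leaves weak spectra unclassified, particularly around rims, so it tends to lose particles and an even larger share of area. It can also be slower.

Secure the filter flat and capture darkfield images with over 50 pixels per smallest target. Smooth lightly and apply a Gaussian local threshold, trying 49-pixel and 9-pixel windows for large and small particles. Validate the outlines against several fields you have traced yourself, tallying omissions and false hits separately because they cancel.

From the N particles detected, choose n at random. Give each about 20 s near its centre and search a spectral library. Probe a few at several spots to confirm that one suffices. Multiply the confirmed plastic count and its optical area by N/n. Measuring 400 of 2,000 means a factor of five and a little over two hours of exposure.

Experience varies among labs, so raster one field too and compare both totals on your instrument.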